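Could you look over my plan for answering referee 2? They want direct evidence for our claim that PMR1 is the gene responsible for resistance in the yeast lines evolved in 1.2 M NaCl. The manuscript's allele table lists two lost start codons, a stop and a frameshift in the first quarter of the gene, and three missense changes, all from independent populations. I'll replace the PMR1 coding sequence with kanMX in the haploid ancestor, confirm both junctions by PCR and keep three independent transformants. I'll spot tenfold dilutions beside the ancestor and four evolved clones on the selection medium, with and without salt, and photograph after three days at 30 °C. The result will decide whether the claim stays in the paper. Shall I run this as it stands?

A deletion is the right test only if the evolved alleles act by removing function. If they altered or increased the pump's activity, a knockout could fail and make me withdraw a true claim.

Two lost starts, a stop and an early frameshift certainly look like loss, but that is a prediction from sequence, and I haven't measured what any of them leaves behind. What would I conclude if the knockout were sensitive? With seven independent hits in the gene, I would suspect that the deletion differed from the alleles before believing PMR1 irrelevant. An experiment whose negative result I couldn't accept cannot decide the claim.

The table gives me no way to forecast that result. There is experimental evidence, though not much of it, that deleting PMR1 can make yeast more sensitive to 1.2 M NaCl, while evolved alleles, including a lost start, confer resistance. Residual or altered function is a possible reason, but hasn't been demonstrated.

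So I won't run it as it stands. I'll rebuild one lost start and one missense change exactly at the native locus of the haploid ancestor, keeping three sequence-verified isolates of each and giving the wild-type control any marker they carry. I'll spot tenfold dilutions beside the ancestor, the matching evolved clones and the deletion, with and without salt, for three days at 30 °C. If the rebuilt alleles reproduce the resistance, the claim stays, whatever the deletion does.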